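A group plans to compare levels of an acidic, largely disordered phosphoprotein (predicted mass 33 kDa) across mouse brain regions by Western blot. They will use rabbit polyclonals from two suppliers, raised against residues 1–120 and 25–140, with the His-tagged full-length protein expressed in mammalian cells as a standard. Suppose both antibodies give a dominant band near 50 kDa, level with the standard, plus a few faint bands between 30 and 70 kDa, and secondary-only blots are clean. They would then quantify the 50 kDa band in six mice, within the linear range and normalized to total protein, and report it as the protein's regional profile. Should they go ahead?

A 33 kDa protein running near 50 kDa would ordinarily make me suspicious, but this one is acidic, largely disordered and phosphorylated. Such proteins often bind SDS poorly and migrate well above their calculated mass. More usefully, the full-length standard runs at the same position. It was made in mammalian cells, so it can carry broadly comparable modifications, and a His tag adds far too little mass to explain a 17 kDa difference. But does that identify the band in brain? The standard shows where a tagged version from cultured cells runs. If mobility follows mass so poorly, the tag's small mass cannot guarantee a small effect. Limited experimental evidence suggests that tags can slow such proteins by several apparent kilodaltons, which would leave the native form lower on the gel.

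Agreement between the antibodies is also weaker evidence than it looks. Their immunogens share residues 25–120, so both could bind the same unrelated protein, whoever supplied them. Secondary-only blots cannot detect that. Intensity depends on abundance too, so a plentiful cross-reacting protein could dominate while a scarce target gives one of the faint bands. The 50 kDa band may be right, but misassignment is a real risk, and six mice would merely reproduce it.

They should hold the quantification and first probe equal loads of wild-type and knockout brain with both antibodies, or use knockdown in mouse neurons if no knockout exists, confirming depletion at the transcript level. Every band from 30 to 70 kDa should remain a candidate, and they should quantify only one that follows the depletion.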